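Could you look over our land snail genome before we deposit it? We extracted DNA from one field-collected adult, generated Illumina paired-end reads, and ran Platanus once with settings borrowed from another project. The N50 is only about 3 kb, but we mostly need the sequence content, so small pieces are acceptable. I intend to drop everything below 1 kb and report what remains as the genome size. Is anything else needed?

Please hold the submission. If your snail is about 1% heterozygous or more, a draft this broken may carry around 50% extra length in redundant fragments while omitting real sequence. Your filter could turn that surplus into a shortfall and would restore nothing.

First, get haploid size and heterozygosity from a k-mer spectrum of the unassembled reads. Those are your targets.

Second, rerun Platanus with several settings, including k-mer steps adjacent to yours. One increment can separate a shattered assembly from a good one, and nobody can promise which value suits snails. Total each run at 200 bp and 1 kb cutoffs, and be wary of a steep drop.

Third, and most important, align the reads to every candidate, deduplicate, call variants, and calculate SNPs per base and depth. When alleles sit on separate contigs, each attracts its own reads, so heterozygosity and depth fall below expectation. Local excesses of both point to merged copies.

Deposit a contiguous run that meets your targets, and report the k-mer size estimate alongside its length.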